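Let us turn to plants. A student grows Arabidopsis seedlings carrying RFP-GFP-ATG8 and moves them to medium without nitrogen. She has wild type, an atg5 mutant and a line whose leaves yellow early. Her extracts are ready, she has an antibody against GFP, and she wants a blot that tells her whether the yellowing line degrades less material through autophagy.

What should she measure? With GFP alone on ATG8, the answer would be free GFP at 27 kDa. Her reporter, however, has two fluorophores, and removing ATG8 need not separate them. In Dictyostelium treated with ammonium chloride, the product can be joined RFP-GFP with no free GFP detectable. Dismiss that as an intermediate, and healthy and defective cells all score about zero.

That knowledge rests on one construct under one treatment, and a plant vacuole may well release free GFP. So she lets her controls choose the band. She calculates fragment sizes, linkers included, keeps everything from 20 to 100 kDa, and probes for both GFP and RFP. The whole reporter should run near 70 kDa and the joined pair near 54. Then comes the decisive question: which fragment accumulates in wild type and fades in atg5?

That fragment is her product, and if both fragments qualify, she adds them. Using background-subtracted anti-GFP signals, she divides product by product plus whole reporter. This compares identically treated lines, although it gives no absolute degradation rate.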